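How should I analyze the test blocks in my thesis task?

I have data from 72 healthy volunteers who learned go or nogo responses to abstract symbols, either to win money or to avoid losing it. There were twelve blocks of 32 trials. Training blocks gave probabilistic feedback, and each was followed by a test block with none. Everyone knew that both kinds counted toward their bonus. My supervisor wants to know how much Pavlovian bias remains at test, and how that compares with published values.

Your test data come from people who still know which symbols are good or bad but can no longer see what their actions achieve. They then tend to press less, mostly for loss cues. So predict more bias at test, on the order of 40% more, even if overall accuracy edges upward. That figure rests on thin evidence and may not carry over to patients, long extinction periods or unpaid blocks.

1. Calculate accuracy for every volunteer, condition and block. Bias equals (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).
2. Summarize training and test separately. Compare only training with published feedback-only values, or your sample may look unusually biased.
3. Before interpreting anything, report the shift in each of the four conditions, in overall accuracy and in go minus nogo accuracy. Expect go-to-win to hold, go-to-avoid to worsen, nogo-to-win to improve slightly and nogo-to-avoid to improve most. Part of the extra bias can thus come from extra correct answers.
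4. Fit a mixed model of accuracy ~ action × valence × block type × centered block number. Assign +0.5 to nogo, avoid and test, and −0.5 to their opposites. A positive action × valence × block type coefficient indicates greater bias at test. Keep its participant random slope if it can be estimated, or your interval may be too narrow.
5. Examine the time trend, since test always follows training and practice need not shrink bias. Also compare test blocks with the adjacent training blocks to catch nonlinear learning.
6. Repeat the fit as a logistic regression on individual trials. With go-to-win near ceiling, an across-the-board reluctance to press can inflate an interaction measured in percentages.
7. Compare learning models that let go bias, Pavlovian weight or both differ at test. Caution points toward the first, while reduced perceived control points toward the second. In a follow-up, measure or manipulate perceived control, because the interaction cannot settle the mechanism.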